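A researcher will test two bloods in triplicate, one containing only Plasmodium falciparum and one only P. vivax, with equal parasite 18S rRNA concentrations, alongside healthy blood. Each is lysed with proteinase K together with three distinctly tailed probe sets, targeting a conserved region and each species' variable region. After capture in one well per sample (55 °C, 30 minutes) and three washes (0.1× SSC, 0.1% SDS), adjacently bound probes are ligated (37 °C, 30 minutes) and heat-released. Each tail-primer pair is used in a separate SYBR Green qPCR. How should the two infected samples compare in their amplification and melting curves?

Both infected bloods should amplify in the genus reaction at about the same Cq, with the same melting peak. The P. falciparum blood should also amplify in the falciparum reaction, and the P. vivax blood in the vivax reaction, each with a single peak characteristic of that product. Each should be negative for the other species, and healthy blood should give no specific product in any reaction.

The genus curves match because equal amounts of the same conserved sequence template equal amounts of the same ligated product. The two species reactions use different probes and primers, so their Cq values may differ somewhat, and their melting temperatures depend on each product's length and sequence.

Sharing a well could cause a false identification if one species' probes were ligated on the other's RNA. That would require both probes to bind side by side on a divergent variable region, stay bound through capture at 55 °C and three low-salt washes, and pair well enough at the junction for the ligase to act. These species differ at many positions in those regions, so such events should be negligible. Unligated probes carry only one primer site each and cannot amplify exponentially. The qPCR primers recognise the distinct tails, so similarity between the parasite sequences does not lead them to amplify another set's product. Each infected sample will therefore show the shared genus signal plus its own species signal.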